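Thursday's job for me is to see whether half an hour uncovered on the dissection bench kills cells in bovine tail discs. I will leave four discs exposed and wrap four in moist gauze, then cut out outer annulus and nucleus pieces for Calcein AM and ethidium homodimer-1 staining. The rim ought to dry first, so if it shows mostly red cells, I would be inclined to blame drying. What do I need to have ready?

I need collagenase, because even a healthy rim reads almost entirely dead when stained directly. Most live cells in bovine outer annulus never turn green, leaving damaged cells to dominate the count. Pretreatment brings healthy tissue to roughly 90%, giving me a baseline against which drying could show.

I also need fresh live and killed controls from both regions, since killed tissue alone cannot expose missing green. On Thursday, every 3–5 mm piece, controls included, gets 1 mg/mL Collagenase P for 1 hour at 37°C before I add the dyes.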